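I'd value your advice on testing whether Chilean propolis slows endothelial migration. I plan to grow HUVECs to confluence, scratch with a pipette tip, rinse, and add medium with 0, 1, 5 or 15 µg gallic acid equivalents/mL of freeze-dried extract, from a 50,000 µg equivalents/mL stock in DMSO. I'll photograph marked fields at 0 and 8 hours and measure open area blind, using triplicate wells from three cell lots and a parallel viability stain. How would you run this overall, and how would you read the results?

Your top dose is a roughly 3,300-fold dilution of the stock, which leaves 0.03% DMSO. Solvent can slow endothelial movement, but that generally takes several tenths of a percent or more, and HUVECs routinely tolerate 0.1%. It is therefore an unlikely explanation for any slowing here. Bringing all wells to 0.03% is easy and tidy.

Reduced proliferation could also delay closure, but HUVECs take roughly a day or more to double, and confluent cells need time to re-enter the cycle. Over 8 hours, movement will dominate, so you don't need mitomycin C.

Toxicity deserves more attention, because 15 µg of gallic acid equivalents represents a considerably larger mass of extract, and injured cells move poorly. Your parallel stain addresses this, provided it uses the same medium, density and exposure. Check for rounding and detachment too, since cells that wash away can leave a deceptively healthy stained population.

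I would run it essentially as planned. Use low-passage cells on a consistent coating, keep serum and growth supplements identical, and premix the extract into warm medium, checking for precipitate. Make scratches wide enough that controls remain partly open at 8 hours. For each field, subtract the final open area from the initial area and divide by wound length, which avoids the bias that differing starting widths introduce into percentage closure. Average the wells within each lot and express them relative to that lot's control.

A dose-related fall in closure across the three lots, with viability and attachment preserved, would show that this extract slows HUVEC migration in vitro. Slowing seen only at doses that damage cells should be reported as toxicity, and unchanged closure means no detectable effect over this range and period. A broader antiangiogenic claim would need a sprouting assay or similar follow-up.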